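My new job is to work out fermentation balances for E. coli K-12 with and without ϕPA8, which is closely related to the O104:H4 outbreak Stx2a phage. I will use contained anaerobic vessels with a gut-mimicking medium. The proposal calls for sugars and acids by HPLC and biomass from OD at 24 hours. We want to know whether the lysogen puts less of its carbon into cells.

My balance assumes that final OD represents all the biomass made. In LB, some such lysogens grow normally and then lose most of their OD, likely through induction. I don't know whether that happens in these vessels, but lost cells would look like inefficient metabolism.

I need triplicate 24-hour curves for both strains, plus stx2a-to-gapA qPCR on exponential starters and final samples. A low plateau with a flat ratio would justify investigating metabolism. If only the lysogen declines, I will calculate both balances over the interval before that decline.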